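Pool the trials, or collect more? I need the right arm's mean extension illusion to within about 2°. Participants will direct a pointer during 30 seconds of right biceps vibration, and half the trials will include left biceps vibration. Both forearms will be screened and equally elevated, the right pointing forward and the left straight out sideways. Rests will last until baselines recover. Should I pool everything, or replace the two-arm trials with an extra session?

Best answer: Lingering illusions would be most people's worry, but your rest rule deals with them.

You would also be mixing trials with and without input from the opposite limb. That can matter because the brain probably reads aligned limbs partly against each other. With parallel forearms, the second vibrator lowers the illusion by 2–3° even on a pointer task, and pooling would pull your mean down.

However, that influence depends on alignment, and your forearms are at right angles. In this posture the reduction is only about 0.5°. As it applies to half your trials, it would shift the mean by roughly a quarter of a degree, well within your tolerance.

Go ahead and pool. Subtract each vibrated judgement from its baseline, measuring above horizontal, and average within and then across participants.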